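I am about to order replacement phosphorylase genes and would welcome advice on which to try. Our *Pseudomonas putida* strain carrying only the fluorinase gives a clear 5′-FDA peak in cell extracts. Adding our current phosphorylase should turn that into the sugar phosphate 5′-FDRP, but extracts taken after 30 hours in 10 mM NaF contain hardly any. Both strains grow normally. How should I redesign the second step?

Hold the order and analyze the culture supernatant, because your enzyme may already work. Although 5′-FDRP is charged, it can accumulate mostly outside fluoride-fed cells, and finding its precursor inside does not locate it. Normal growth can conceal membrane damage from fluoride, though export is also possible.

Repeat the incubation, keeping medium, wash, and pellet, and calibrate below one micromolar. For each fraction, multiply concentration by volume and divide by the recovery of a spiked standard. Sum these amounts per milligram of dry cells. Consider new genes only if that total remains too low.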